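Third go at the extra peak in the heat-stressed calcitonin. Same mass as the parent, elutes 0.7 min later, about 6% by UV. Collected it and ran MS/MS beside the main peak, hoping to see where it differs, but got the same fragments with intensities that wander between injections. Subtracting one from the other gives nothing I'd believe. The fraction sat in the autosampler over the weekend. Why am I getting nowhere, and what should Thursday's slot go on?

The peak is most likely an epimer, or an isoAsp form if your calcitonin contains Asp. Isomers generally give the same fragment masses, and your drift swamps any intensity differences. I'd spend Thursday on a peptide map, which locates the change by retention time.

1. Beforehand, check the monoisotopic mass and isotope spacing. Deamidation adds only 0.984 Da, and a disulfide dimer at twice the charge shares the parent's m/z.

2. Reinject the old fraction. If the parent has reappeared, suspect a conformer or reversible rearrangement, and if little remains, adsorption. Either way, collect afresh into low-binding tubes and freeze promptly.

3. On Wednesday, reduce and alkylate a few micrograms each of fresh fraction and main peak. Digest with trypsin (chymotrypsin for human calcitonin) at 1:50 for two hours at 37 °C, near pH 7.5 to limit artefacts.

4. On Thursday, run each digest and a 1:1 mixture at about 0.5% acetonitrile per minute. The piece that splits in the mixture contains the change, and a new missed cleavage is also a clue.

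If nothing splits, try targeted MS/MS with fixed collision energy and matched signal, alternating samples five times. Compare each charge state separately, starting with the higher abundant one, since a lower charge can fragment well yet hide a D-residue. Trust only ratios that differ well beyond replicate scatter. A gain in doubly charged y ions may mark cleavage just after a central D-residue, but this is unproven for calcitonin and a flat result excludes nothing. Once you have a region, use ETD for isoAsp or coinject a synthetic candidate epimer.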